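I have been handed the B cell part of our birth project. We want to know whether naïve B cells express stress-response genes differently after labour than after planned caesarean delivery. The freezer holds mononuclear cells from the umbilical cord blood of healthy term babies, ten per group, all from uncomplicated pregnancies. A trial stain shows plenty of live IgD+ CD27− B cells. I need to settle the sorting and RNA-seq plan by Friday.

Each expression profile will be an average over all the cells my gate accepts. In adults, years of antigen exposure have built up a memory pool, and some of those cells can pass as IgD+ CD27−. If disease changes their share, the average shifts even when naïve cells are unchanged.

For an adult patient comparison, I would therefore count receptor mutations in every donor's fraction, since rerunning the same stain cannot establish identity. Contamination looks substantial with computational CITE-seq gating and much lower after fluorescence sorting. The gap is unexplained and experience differs between labs, so anyone in that position should check their own cells.

Does that mechanism operate here? It needs a sizeable memory pool, and my samples are cord blood from healthy newborns. They have had very little antigen exposure and carry hardly any conventional memory B cells. A few hours of labour cannot generate them. The source of the trouble is missing from both groups, so the standard plan will do.

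1. I will thaw samples in batches containing both delivery groups, keeping handling times alike.
2. I will stain for viability, CD19, IgD, IgM, CD27 and CD38.
3. I will collect live, single CD19+ IgD+ IgM+ CD27− cells. Cord blood is rich in transitional cells, so I will apply the same CD38-high exclusion throughout.
4. I will rerun a small aliquot to confirm that the instrument sorted accurately, and record yields and gate definitions.
5. I will prepare the libraries together and test expression by delivery group, accounting for batch and sex, with each baby as one replicate.

I see no reason to order receptor sequencing. I will also leave out additional CD20, CD21 and CD24 gates, which have only computational backing and would waste scarce cells. I can book the sorter with our usual panel.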